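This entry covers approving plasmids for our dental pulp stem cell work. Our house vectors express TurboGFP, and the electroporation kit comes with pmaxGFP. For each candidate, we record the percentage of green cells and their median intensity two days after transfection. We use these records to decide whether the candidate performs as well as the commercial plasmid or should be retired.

The usual practice is to compare the two percentages directly, but this can flatter pmaxGFP. Although closely related to the kit's GFP, TurboGFP tends to give dimmer cells, and more of them get scored as negative.

1. Replace the kit plasmid's GFP with our exact insert, including its start context. This step matters most, because it removes the reporter difference.
2. Match the reporter's position in the transcript, since bicistronic arrangements reduce expression.
3. Electroporate equimolar candidate (A), recloned kit plasmid (B) and pmaxGFP (C), so that input copy numbers agree. Include a nonfluorescent plasmid to define background.
4. Repeat on different days and take same-day ratios of both readouts, because culture conditions shift results.
5. Judge the candidate by A/B, which isolates the vector. If it is low, test the promoter and intron first.
6. Record B/C as the reporter's contribution, since the evidence is too thin for a fixed correction.
7. Check for overlapping peaks and measure nuclear plasmid by qPCR before blaming delivery, because dim cells can contain DNA.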